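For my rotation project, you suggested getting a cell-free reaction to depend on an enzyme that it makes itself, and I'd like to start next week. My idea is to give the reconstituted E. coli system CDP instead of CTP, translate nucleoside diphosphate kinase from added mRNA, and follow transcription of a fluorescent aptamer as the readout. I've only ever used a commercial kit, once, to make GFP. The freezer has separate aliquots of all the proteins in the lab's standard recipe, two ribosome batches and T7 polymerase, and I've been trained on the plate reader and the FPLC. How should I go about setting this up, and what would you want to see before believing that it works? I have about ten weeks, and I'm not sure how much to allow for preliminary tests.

Start by finding out whether the mix uses CDP without any added nucleoside diphosphate kinase (NDK). Traces in ribosomes and factors are your main risk, so allow about four weeks for preliminary tests.

In week one, make GFP with the full lab recipe alongside someone experienced, and check your aptamer with CTP. Broccoli with about 20 µM DFHBI-1T in 10 µL reactions at 37 °C is a reasonable start. Prepare purified, DNA-free ndk mRNA with a good ribosome binding site, plus a catalytically dead version.

Next, omit NDK, and also trigger factor if your recipe includes it. This chaperone is dispensable and can carry NDK activity even after repurification. Compare no cytidine nucleotide, 1 mM CDP, CDP plus purified NDK, and CTP, using both ribosome batches. You want CDP alone far below the NDK rescue. If it isn't, check your nucleotides for CTP, see whether reducing myokinase and creatine kinase helps, then test the other components and repurify the offenders. Give proteins two stringent affinity passes, and wash ribosomes with salt and detergent. Cleaning can lower yield, so recheck GFP and keep some original mix for expression checks.

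Spend weeks five to eight titrating mRNA, roughly 10 to 500 nM, and keep two for repeats. I'd believe a lag followed by accelerating fluorescence on three separate days, with only background from no message, the dead mutant or chloramphenicol. Purified NDK should still rescue with chloramphenicol present. Confirm the transcript on a gel.

If background persists at week five, translate first and dilute into a separate transcription reaction, which still tests whether you made active enzyme.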